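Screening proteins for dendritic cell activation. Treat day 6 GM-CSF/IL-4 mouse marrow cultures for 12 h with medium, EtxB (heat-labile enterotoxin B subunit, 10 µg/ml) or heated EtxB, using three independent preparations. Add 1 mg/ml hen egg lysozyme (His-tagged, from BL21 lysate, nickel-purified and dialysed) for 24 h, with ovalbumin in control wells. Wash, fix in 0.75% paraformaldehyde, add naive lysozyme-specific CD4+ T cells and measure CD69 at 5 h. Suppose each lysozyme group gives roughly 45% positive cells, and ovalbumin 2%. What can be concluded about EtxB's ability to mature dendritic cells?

I first want to know what comes with the lysozyme. Nickel purification and dialysis do not reliably remove BL21 endotoxin, and cationic lysozyme binds it. At a rough 10 to 1,000 ng per mg of protein, I would be adding 10 to 1,000 ng/ml, whereas roughly 1 to 10 ng/ml strongly matures these cells. Every lysozyme group, including the medium control, therefore probably gets a maturing stimulus for 24 h, twice as long as the pretreatment and enough to catch up. Ovalbumin cannot reveal this, because these T cells do not recognise it however mature the dendritic cells are.

I also suspect saturation. Lysozyme at 1 mg/ml is about 70 µM, roughly a hundred times what sensitive T cells usually need, and early CD69 mainly reflects peptide–MHC recognition. The 45% could well be the assay's ceiling.

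I can conclude that presentation is antigen-specific, but nothing either way about maturation by EtxB, since the controls have probably matured too. I would repeat with endotoxin-tested egg-white lysozyme titrated below the plateau, or a brief peptide pulse after fixation. I would also check EtxB for endotoxin, include an LPS positive control, and measure CD86, CD40 and MHC II at 12 h, before adding antigen.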